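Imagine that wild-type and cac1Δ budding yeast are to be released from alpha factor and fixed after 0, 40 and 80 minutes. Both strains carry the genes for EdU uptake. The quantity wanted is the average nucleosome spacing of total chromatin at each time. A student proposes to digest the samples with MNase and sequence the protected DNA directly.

1. When does labelling endanger a comparison of these strains?

The danger arises when EdU is used to follow newly replicated chromatin after release. A dose that wild type tolerates may activate the checkpoint and severely impair replication in cac1Δ.

2. Which detail decides this case?

The target is total chromatin. No new DNA has to be picked out, so the cells receive no EdU.

3. How should the student proceed?

Neither an EdU pilot nor isotopes would serve a purpose. Run ordinary MNase-seq as proposed and compare spacing at each time.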